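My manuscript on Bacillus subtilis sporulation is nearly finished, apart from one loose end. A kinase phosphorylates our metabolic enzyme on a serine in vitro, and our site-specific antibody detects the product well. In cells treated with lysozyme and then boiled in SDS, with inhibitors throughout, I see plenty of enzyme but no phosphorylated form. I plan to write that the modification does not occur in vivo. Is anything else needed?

Yes, that claim needs a second extraction. A phospho epitope can become undetectable when cells are boiled in SDS, even though inhibitors are present and the protein itself blots normally. Your in vitro product says nothing about this because it never underwent cell lysis.

Harvest a single culture into two tubes and flash-freeze both pellets. Process one your usual way. Break the second with glass beads sized for bacteria in ice-cold 50 mM Tris pH 7.5, 150 mM NaCl, 5 mM EDTA, 1% Triton X-100 and 50 mM NaF with protease inhibitors. Mix with loading buffer, then heat only half, at 95°C for five minutes. Compare phospho and total signals from 50 µg of each preparation on the same gel.

If bead lysis reveals a band, confirm that a serine-to-alanine mutant lacks it and revise your conclusion. Should the heated half lose it, omit heating in future. If nothing appears, spike phosphorylated enzyme in before lysis to assess recovery. This problem is sparsely documented and most phosphoserines withstand boiling, but your present blot cannot exclude it.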